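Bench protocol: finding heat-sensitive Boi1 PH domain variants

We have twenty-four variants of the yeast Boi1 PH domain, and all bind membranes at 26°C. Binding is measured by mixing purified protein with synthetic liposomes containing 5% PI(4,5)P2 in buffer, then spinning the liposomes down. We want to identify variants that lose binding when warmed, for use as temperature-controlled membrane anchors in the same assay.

1. Compare binding at 26°C and 37°C as usual. Intermediate temperatures matter in living yeast, where boi1 mutants can fail at 35°C yet recover at 37°C, possibly because the cells make more PI(4,5)P2. Synthetic liposomes have a fixed composition, and no cell is present to compensate.
2. Include wild-type protein and liposome-free tubes, because heat-aggregated protein can pellet and resemble bound protein.
3. Keep variants that lose binding while the wild type retains it. If none do, go a few degrees hotter, since further warming should destabilize marginal folds.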